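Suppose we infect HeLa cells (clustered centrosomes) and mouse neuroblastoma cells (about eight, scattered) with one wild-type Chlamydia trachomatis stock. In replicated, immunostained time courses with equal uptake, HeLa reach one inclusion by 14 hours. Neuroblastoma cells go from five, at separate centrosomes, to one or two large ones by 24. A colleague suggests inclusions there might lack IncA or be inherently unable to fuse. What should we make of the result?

We should conclude that inclusions in neuroblastoma cells can fuse but do so later than in HeLa cells, as we would expect if scattered centrosomes keep them apart for longer.

Our colleague's suggestion deserves a moment, because changing the cell line changes more than the centrosomes. For it to explain the result, however, the inclusions would have to stay separate. Inclusions without IncA grow side by side without merging, so a cell that began with five should still hold about five at 24 hours. We instead see one or two large ones, and that fall in number with a gain in size is what fusion produces. IncA is also a bacterial protein, and both lines received the same wild-type stock, whose ability to fuse is evident in HeLa cells. Missing IncA or an inherent inability to fuse therefore does not fit our time course.

The positions of the inclusions offer a simpler explanation. Young inclusions travel along microtubules towards the centrosomes. In HeLa cells, this delivers them to one place, where they touch and have merged by 14 hours. In neuroblastoma cells, we see them delivered to separate places, so they must grow or move into contact before they can merge. Equal uptake means that the extra inclusions are not simply due to more bacteria entering. We can report delayed fusion, largely complete by 24 hours, that is consistent with centrosome position governing how soon inclusions meet.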